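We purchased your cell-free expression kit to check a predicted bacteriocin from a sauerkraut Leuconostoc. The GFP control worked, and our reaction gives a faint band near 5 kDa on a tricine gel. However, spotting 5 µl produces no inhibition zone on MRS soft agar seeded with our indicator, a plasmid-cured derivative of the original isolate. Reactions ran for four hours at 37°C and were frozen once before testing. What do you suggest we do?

First check whether your construct includes the leader peptide. Many Leuconostoc bacteriocins are made with a double-glycine leader that is removed during export. A cell-free reaction will not remove it, and the precursor is usually barely active. If you expressed the whole ORF, remake the template with a start codon directly before the mature sequence and no tag. Run a no-template reaction alongside to confirm that the 5 kDa band is yours.

The next suspect is the indicator. Curing only makes it sensitive if the immunity gene was on the lost plasmid and the strain has the right receptor. Check for that gene by PCR, and add Latilactobacillus sakei, another Leuconostoc and, for a pediocin-like peptide, Listeria innocua.

The peptide may also be too dilute or misfolded. Try 25 to 30°C for six to 16 hours, use low-binding tubes, and compare soluble and pellet fractions. If it has two or more cysteines, use conditions that support disulfide formation, since standard reactions are reducing. One freeze is unlikely to matter. Also inspect the locus for a second small peptide gene, whose product you would mix in equally, or for modification or cyclisation enzymes, which would call for a live host.

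To separate these quickly, spot 10 µl each of the precursor, mature and no-template reactions on every indicator, alongside neutralised, filtered supernatant from the original isolate. Use thin lawns with about 100,000 to a million cells per ml, allow two hours at 4°C for diffusion, and incubate overnight at 25°C. Activity from only the mature form implicates the leader, while zones on only the new strains implicate your indicator. Confirm that proteinase K abolishes any zone.

If only the supernatant works, express the gene with its immunity and transport genes in a nonproducing lactic acid bacterium, since the isolate's activity could come from a different bacteriocin.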